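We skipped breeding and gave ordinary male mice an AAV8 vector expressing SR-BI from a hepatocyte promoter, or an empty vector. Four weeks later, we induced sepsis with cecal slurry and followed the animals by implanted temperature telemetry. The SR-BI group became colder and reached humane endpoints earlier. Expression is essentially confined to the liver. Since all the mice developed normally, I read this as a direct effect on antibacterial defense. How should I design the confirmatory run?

That reading could assign to antibacterial defense an outcome caused by too little corticosterone. The adrenals draw their cholesterol from circulating HDL, so excess liver SR-BI can drain them from a distance. Switching it on in adulthood leaves that route open.

Make the confirmatory run a factorial design, with each vector crossed with steroids or vehicle. At slurry injection, administer 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate under the skin, using 20 mL/kg saline with 3% dimethyl sulfoxide as the carrier. Continue daily at half dose for four days. This regimen has only limited support, from surgical sepsis in transgenics, so pilot it in your model.

In satellite animals from both vector groups, quantify cortical Oil Red O area before challenge and at 24 hours, and compare corticosterone during sepsis.

Analyze time to endpoint as steroid versus vehicle within each vector. The groups could converge simply because treatment makes empty-vector mice sicker. If SR-BI mice improve, and also lack lipid and hormone, the adrenals probably contribute. Improvement without those deficits could be a direct anti-inflammatory effect.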